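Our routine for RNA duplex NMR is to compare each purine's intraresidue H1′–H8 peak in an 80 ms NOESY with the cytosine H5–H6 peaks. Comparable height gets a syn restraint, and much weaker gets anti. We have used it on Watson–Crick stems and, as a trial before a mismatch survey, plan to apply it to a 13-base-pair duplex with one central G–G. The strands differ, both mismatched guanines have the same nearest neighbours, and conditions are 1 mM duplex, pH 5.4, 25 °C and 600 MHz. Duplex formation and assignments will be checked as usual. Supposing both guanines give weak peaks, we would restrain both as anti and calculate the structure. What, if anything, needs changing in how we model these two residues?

Let's think about why the rule works in stems. A syn H1′–H8 distance is about 2.5 Å, close to cytosine H5–H6, while anti is about 3.7 Å, giving roughly a tenth of the NOE. Height can stand in for that intensity because each base holds one conformation and the linewidths are similar.

Spin diffusion should be modest at 80 ms, and would mostly strengthen an anti peak. The pH is well above where guanine protonates, and you're already checking duplex formation and assignments. None of that bothers me.

But does each guanine hold one conformation? A G–G pair commonly fits into a helix with one base syn and the other anti. Yours have the same nearest neighbours, so there's little reason for either to be the preferred syn partner. I'd expect syn–anti and anti–syn to be comparably populated, and they may interconvert. Having different strands lets you distinguish the guanines, but does little to favour one arrangement.

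What would we see then? With slow exchange, each syn peak has about half its usual intensity, and the second set of resonances could be missed. With fast exchange, each guanine gives an averaged peak with about half the reference volume, which you might notice as intermediate. Between those limits, though, the lines broaden. A shift difference of 0.5 ppm is 300 Hz on your instrument, so flipping on roughly a millisecond timescale could flatten those already halved peaks until both looked anti.

So two weak peaks could come from a duplex in which every molecule has a syn guanine. Anti–anti remains possible, but heights can't establish it, and the calculation would probably satisfy those restraints by distorting the mismatch without any obvious warning.

I'd keep the routine for the stems and drop the automatic anti restraints on these two residues. Before restraining them, compare their linewidths and integrated NOEs with the stem's at 25 °C and at a lower temperature, looking for broadening or splitting. If that reveals exchange with syn character, calculate syn–anti and anti–syn as separate structures. Use anti–anti only if both stay sharp with truly small volumes, and otherwise leave both glycosidic angles unrestrained and report them as unresolved.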